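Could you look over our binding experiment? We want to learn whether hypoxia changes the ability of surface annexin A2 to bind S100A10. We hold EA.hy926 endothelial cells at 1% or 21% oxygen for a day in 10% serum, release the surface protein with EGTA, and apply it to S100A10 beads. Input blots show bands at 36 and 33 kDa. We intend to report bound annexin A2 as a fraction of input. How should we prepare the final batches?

The usual precaution is a plasmin inhibitor, but that leaves a chymotrypsin-like activity, probably from serum, which may produce most of your 33 kDa band. Chymostatin alone leaves plasmin making a similar fragment. Either cut removes the N-terminal region that binds S100A10, so cleavage would look like weaker binding. Keep both oxygen groups in freshly prepared 30 µM chymostatin plus 0.66 µM α2-antiplasmin throughout. Support for this pairing is limited, so check it against untreated and single-inhibitor cultures. Proceed to beads when C-terminal blots show inputs almost entirely at 36 kDa.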